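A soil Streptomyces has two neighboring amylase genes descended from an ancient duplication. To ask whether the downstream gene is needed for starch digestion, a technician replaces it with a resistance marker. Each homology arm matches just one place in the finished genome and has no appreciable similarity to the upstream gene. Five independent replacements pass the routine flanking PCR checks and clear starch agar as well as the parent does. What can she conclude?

A recombinant's genotype follows from where the arms can pair, and its phenotype follows from what remains. When arms fit two identical repeats, recovered clones may overwhelmingly represent one knockout, leaving the influential copy untested.

Here each arm has one match, so there is one homologous replacement, and the routine PCR confirms it. All five clones therefore lack the intended gene. She can compare clearing zones as usual and conclude that the downstream gene is dispensable for starch digestion at this assay's resolution. No survey of recovery rates between copies is needed.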